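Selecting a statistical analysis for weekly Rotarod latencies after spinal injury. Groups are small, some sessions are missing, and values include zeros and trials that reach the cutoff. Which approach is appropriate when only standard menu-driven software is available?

I would use one summary value per animal as the primary outcome and compare groups with an exact Mann-Whitney test, or Kruskal-Wallis with Dunn's comparisons for more than two groups. Ranks cope reasonably with zeros and cutoff values, and any standard package will do it.

Check what the zeros mean, because injured rats may refuse to try, and scoring that as zero adds variance and dilutes group differences. After thoracic injury, forepaw grasp and effort are a reasonable, though unvalidated, sign of an attempt. Fix the rule beforehand and apply it blind. Without video or notes, keep the zeros and state the ambiguity.

Average the attempted trials within each session, then average sessions over a window chosen without reference to group differences, such as weeks 3 to 6. Keep true inability as zero, enter completed trials at the cutoff, and leave refusals and missed sessions blank. Because animals recover over time, missing weeks can bias that average, so favour the plateau and check the result using only animals with complete data. Report the Hodges-Lehmann difference with its confidence interval, and plot individual trajectories.

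If the time course is the main question and few values sit at the limits, use a mixed-effects model in Prism or SPSS, with group, week and their interaction as fixed effects and animal as a random effect. In Prism, select the Geisser-Greenhouse correction, and check the residuals. Avoid ordinary repeated-measures ANOVA, which discards animals with missing sessions.

If most values are zero or at the cutoff, compare the proportions reaching a set criterion at a prespecified week with Fisher's exact test. Whichever you use, report why sessions were missed, since losses from poor health can flatter a group. Refusal may also reflect impairment, so report it by group and week and repeat the analysis with refusals as zero.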